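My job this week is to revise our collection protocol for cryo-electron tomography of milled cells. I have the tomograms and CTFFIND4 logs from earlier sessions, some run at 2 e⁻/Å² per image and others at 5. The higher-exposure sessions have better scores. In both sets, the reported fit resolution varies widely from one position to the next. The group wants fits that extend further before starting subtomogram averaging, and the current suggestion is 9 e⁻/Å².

What stands out is that fit resolution varies widely among positions given the same dose. That points to something local, and thickness is the first candidate. A thick lamella spans a range of defocus values, which plausibly cancels the outer Thon rings however well they are exposed. From about 1 to 9 e⁻/Å², more dose makes untilted fits more confident without carrying them much further. Our better scores therefore do not justify going to 9.

I will work through it in this order.

1. From each series, I will pull the image at zero tilt relative to the lamella plane, allowing for the milling angle, and list its score and fitted resolution in separate columns.
2. I will measure local thickness in the matching tomogram and plot fitted resolution against it, marking points by dose.
3. I will read off the thickness that gives the resolution we need and make it our target for milling and for choosing areas. About 180 nm is a reasonable initial ceiling for averaging, though it is no established CTF threshold.
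4. On the next batch, I will confirm that the lamellae are thinner and that the fits extend further. Any comparison of doses will use positions of matching thickness.

The tilt increment can then be set for alignment and averaging. Over ±60°, n = 120/increment + 1, and each image gets the total divided by n. I will specify 3°, which spreads 123 e⁻/Å² over 41 images at 3 e⁻/Å² each. Finer steps help patch tracking, while per-particle tilt refinement seems to benefit from stronger images, and 3° balances these for ribosome-sized targets.

The thickness link is correlational and rests on narrow evidence, so our own plot must supply the expected gain. I will not assume that dose is equally unimportant at high tilt or below 1 e⁻/Å².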